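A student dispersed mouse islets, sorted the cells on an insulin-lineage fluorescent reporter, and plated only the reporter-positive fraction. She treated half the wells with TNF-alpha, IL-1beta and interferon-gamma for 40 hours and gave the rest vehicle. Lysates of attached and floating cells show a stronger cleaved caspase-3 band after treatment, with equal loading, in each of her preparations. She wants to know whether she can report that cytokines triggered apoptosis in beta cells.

Question 1. What could a hasty reading of such a blot get wrong?

With intact islets, it could credit all death to beta cells. Cytokines also kill non-beta cells, as does streptozotocin just above its selective dose, so each population's survival needs measuring.

Question 2. Does that concern apply here?

No. She plated only sorted beta cells, so the band comes from them.

Question 3. How should she proceed?

She should normalize the band to her loading control, compare treatment with vehicle across preparations, and report increased apoptotic signaling in beta cells.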